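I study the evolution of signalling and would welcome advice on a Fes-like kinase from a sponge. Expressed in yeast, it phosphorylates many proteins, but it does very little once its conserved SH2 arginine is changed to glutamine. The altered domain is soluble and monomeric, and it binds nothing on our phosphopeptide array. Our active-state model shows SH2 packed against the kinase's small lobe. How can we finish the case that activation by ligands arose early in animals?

The packing against the small lobe is what catches my eye. If that contact activates your enzyme, the glutamine could reduce activity by disturbing it, even in a soluble, monomeric domain. Your yeast result would then say little about ligands. Support for such coupling comes from just one Fes substitution, so it needs testing in the sponge protein.

Start by listing the SH2 residues buried at the modelled contact. You probably lack backbone assignments, so obtain them with ¹³C/¹⁵N-labelled domain. Next, measure ¹H-¹⁵N HSQC spectra of labelled wild type and mutant with no ligand, keeping buffer, temperature and protein concentration the same. Convert peak movements to Δδ = √[ΔδH² + (0.14 × ΔδN)²], and pick out vanished signals and values about two standard deviations above the largely unmoved bulk.

Now compare those residues with your list. Changes limited to the pocket strengthen your argument. Overlap with the contact means this mutant cannot establish ligand regulation alone, though it doesn't demonstrate looser packing either. In that case, test directly whether a peptide recognised on your array stimulates the purified wild-type enzyme.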